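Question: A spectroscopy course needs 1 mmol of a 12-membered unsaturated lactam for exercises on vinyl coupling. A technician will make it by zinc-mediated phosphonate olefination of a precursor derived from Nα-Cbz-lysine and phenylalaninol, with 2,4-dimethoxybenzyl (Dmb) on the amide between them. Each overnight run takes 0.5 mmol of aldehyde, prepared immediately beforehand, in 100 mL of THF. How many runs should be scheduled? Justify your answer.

Model answer: Deterioration of the aldehyde between runs would normally complicate the schedule, but here every portion is made fresh. The count depends instead on the yield from a substrate whose conformational aid adjoins its electrophile. Such aids raise the chance that two chain ends meet. When they sit at the meeting point, however, they can also lower the chance that an encounter forms a bond, and the net effect may be worse than having no aid.

The nitrogen bearing Dmb is attached directly to the aldehyde's α-carbon. With this benzyl side chain, that precursor fails to give macrocycle, probably because hindrance outweighs folding. A technician who assumed that any Dmb amide closes well would book three runs and have no sample for the class. Adding runs would only consume more precursor.

The schedule should begin with making the isomer that has Dmb on the lysine ε-nitrogen. Allow one night for reductive amination of Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C. Then allow time for acylation with diethylphosphonoacetyl imidazolide (2 equivalents) and PyAOP coupling to phenylalaninol. After oxidation, this isomer closes in about 80% yield, so each run should supply about 0.4 mmol. Book three runs with the ε-Dmb precursor, and check the first for the monomer's mass and a vinyl coupling near 15 Hz before starting the other two.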